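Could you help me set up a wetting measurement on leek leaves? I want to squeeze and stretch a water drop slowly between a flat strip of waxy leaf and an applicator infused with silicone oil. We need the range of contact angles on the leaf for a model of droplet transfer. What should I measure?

Most people would start with advancing and receding angles on an untouched leaf, but oil can cross your bridge. On silanized glass with glycerol–water, arriving silicone oil widens the angle range and removes its plateaus, while the infused end does most of the sliding. Leaf wax may respond differently, and you cannot assume it turns slippery. Film slow cycles with the oiled applicator in place. Extract angle and contact radius against gap at the leaf and applicator separately, repeat on several strips, and give your model those curves.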